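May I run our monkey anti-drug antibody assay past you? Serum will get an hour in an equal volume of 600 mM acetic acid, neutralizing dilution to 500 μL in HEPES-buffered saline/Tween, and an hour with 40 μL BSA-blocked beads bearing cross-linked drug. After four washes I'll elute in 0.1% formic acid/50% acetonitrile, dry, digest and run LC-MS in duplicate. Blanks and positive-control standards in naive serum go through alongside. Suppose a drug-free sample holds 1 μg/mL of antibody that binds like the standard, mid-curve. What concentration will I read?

You should read about 1 μg/mL, within ordinary assay scatter, which I'd put at roughly 20%.

The thing I'd wonder about is how much antibody actually reaches the instrument. Cross-linking may hide some sites on the drug, four washes will remove a little bound antibody, and elution may leave some behind. But your standards start in serum and go through all of those steps too, and your antibody binds as they do. Say only 40% survives the whole procedure. The 1 μg/mL standard also delivers 40%, so the two give the same signal and the curve returns 1 μg/mL.

For those losses to bias the result, the sample would have to be recovered differently from the standards, and I can't see why it would be. There's no drug in it to compete with the beads, and mid-curve puts it clear of both the detection limit and saturation. Poor recovery would cost you sensitivity at the bottom of the range, but this sample can be read straight off the curve with no recovery correction.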